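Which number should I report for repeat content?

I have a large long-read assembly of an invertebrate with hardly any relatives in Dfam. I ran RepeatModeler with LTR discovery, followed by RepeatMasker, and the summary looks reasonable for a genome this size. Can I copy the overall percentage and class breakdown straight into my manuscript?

Long reads can preserve satellite arrays that neither of those programs reliably finds. The library is built mainly from dispersed elements, while RepeatMasker's own tandem detection concentrates on short motifs. A reasonable-looking total can therefore be tens of percentage points low, even with an almost empty satellite row.

Make a copy of the assembly with interspersed repeats hardmasked, then run Tandem Repeats Finder per scaffold:

`trf scaffold.fa 2 7 7 80 10 50 500 -d -h -l 10`

Try a maximum period of 2000 instead of 500 on one chromosome, keeping it if coverage rises appreciably. Turn the output into zero-based BED and merge overlaps, since an array often appears at several periods.

Your number is the length covered by either TRF or RepeatMasker, divided by assembly length. Give the added tandem bases their own row, and softmask the original with the same combined intervals. Evidence on the typical gain is thin, and yours could be small.

For classes, also run HiTE and quote ranges. Matching interspersed totals can conceal quite different LINE estimates.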